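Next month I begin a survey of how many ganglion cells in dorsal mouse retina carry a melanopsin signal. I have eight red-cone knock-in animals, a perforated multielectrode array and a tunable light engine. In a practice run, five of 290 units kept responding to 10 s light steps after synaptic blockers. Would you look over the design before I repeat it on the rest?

Blockers alone may reveal just a third of candidates, since weak melanopsin currents probably need synaptic drive to show. Before adding them, interleave 10 s steps of cone-matched spectra, high and low for melanopsin, both saturating rods. Score cells with extra late or post-step firing to the high spectrum (p < 0.0025) but no matching onset increase. Then apply blockers and count anything passing either test as a putative ipRGC, because each finds largely different cells. Experience elsewhere is mixed, so measure your false-positive rate in melanopsin knockouts.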